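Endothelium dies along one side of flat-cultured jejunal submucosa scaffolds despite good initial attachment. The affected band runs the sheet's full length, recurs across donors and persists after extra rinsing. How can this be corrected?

Start by checking the band's texture. Pig jejunal submucosa has a smooth region and a thicker, wrinkled one running side by side, and your stripe most likely marks the wrinkled one. Endothelium can attach there and then die over the week, though the reason is unclear. A culture setup that disadvantages one side can give the same pattern, so check before sacrificing much tissue.

Notch the suspect edge and culture matched pieces in the usual orientation and rotated 180 degrees, keeping the same face up. Run live/dead staining on days 1, 3 and 7. Death that follows the notch lies in the material, while death that stays on the same side of the dish comes from the setup.

The causes to address, in order, are these:

1. If death tracks the wrinkles, cut along the boundary between the regions and seed only the smooth part, confirming survival at day 7. Go by appearance, since DNA, collagen and routine histology can match. If you need both regions, culture and assess them separately.

2. The mesenteric border carries residual fat and vessel remnants that aqueous rinses won't remove. Look for vessel holes against a light, and compare Oil Red O staining on frozen sections from good and bad regions. Mark the border at harvest, slit directly along it and discard 5 to 10 mm from both edges. If you need the full width and find lipid, try an ethanol or isopropanol extraction followed by thorough rehydration.

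3. One side may be sitting too shallow because the sheet curls, floats or tilts. Level the shelf, hold the sheet down with an inert frame and maintain 2 to 3 mm of medium over its highest point. Feed gently against the dish wall, and don't leave the raised edge exposed during aspiration.

4. Processing may damage or shield the same edge each time through uneven scraping, clamping or folding. H&E and DAPI sections across the width should reveal a torn surface, leftover muscle or retained nuclei. Scrape evenly and let sheets move freely in the baths.

If the band persists, trim it off with about a 5 mm margin. Coating with fibronectin at 10 to 20 µg/mL may help a damaged surface, but with attachment already good, I would leave that until last.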